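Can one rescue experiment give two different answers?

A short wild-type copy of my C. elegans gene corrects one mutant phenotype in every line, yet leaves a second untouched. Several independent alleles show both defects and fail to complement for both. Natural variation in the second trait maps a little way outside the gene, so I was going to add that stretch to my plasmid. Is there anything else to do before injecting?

The telling detail is that the same transgene fixes one defect and misses the other. It evidently makes a working product, but perhaps not in all the right cells. Together with an outside variant, that suggests distant regulation. Your mapped stretch may be only part of what is missing, because elements common to both strains cannot be mapped in that cross.

Go straight to overlapping fosmids with around 25 to 40 kb flanking each side, including the whole of any neighbor that harbors the interval. Co-inject them at about 10 ng/µL each with a fluorescent marker, so they can recombine in arrays.

Compare them with individual fosmids, your short copy and marker-only animals. Measure both phenotypes separately in at least three lines per mixture, with at least three assays per line.

When only the set works, pare down both ends and verify that rescue requires your gene intact. When nothing works, try more flanking DNA or complex genomic carrier. The recommended span is based on a single locus, so yours may prove smaller.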